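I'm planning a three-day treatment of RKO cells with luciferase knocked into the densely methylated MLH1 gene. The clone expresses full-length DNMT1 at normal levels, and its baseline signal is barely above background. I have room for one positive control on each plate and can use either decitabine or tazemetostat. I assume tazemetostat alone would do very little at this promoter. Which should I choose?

Use decitabine, and expect little from tazemetostat alone. Strong induction of a still-methylated gene by EZH2 inhibition is a concern when DNMT1 is scarce and truncated, probably because that protein recruits repressive partners poorly. Your clone has a normal supply of the full-length enzyme, so the usual expectation applies: demethylation generally has to come before appreciable expression. Run a short decitabine dose series, choose a tolerated concentration that gives a clear signal, and report luminescence relative to the vehicle wells on each plate.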